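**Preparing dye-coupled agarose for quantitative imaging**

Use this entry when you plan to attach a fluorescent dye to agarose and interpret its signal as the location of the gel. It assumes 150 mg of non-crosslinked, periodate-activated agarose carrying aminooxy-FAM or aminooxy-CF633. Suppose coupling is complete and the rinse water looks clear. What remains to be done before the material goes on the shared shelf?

1. Treat the batch as unverified, because clear washes can conceal unbound dye. FAM can linger through weeks of occasional water changes, and CF633 through an overnight soak.
2. Unless your usual wash passes steps 5 to 7, rinse with about 100 mL water, 150 mL acetone and 5 mL DMSO, then dissolve in 20 mL DMSO for 90 minutes.
3. Precipitate with acetone, rinse with about 100 mL more and soak overnight in 200 mL. Skip nothing, since the decisive step is unknown.
4. Rinse with 50 mL water and 100 mL acetone. Air-dry for two days, in darkness to protect the dye.
5. Test fluorescence recovery after photobleaching, which reveals movement directly. In a recast 1.5% gel under working medium, bleach three 10 µm spots about 100 µm above the glass.
6. Monitor each for 500 seconds, and one for up to two hours to catch slow movement. Confirm that a free-dye-spiked gel recovers under identical settings.
7. If your sample recovers, try another cycle. Shelve it only if it bleaches well and stays dark.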